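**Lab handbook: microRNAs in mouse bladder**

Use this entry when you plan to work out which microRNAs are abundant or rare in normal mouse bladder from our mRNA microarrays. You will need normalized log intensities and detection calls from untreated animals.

1. Interpret only lowered targets. In mouse tissue arrays, heart excepted, they mark higher average microRNA abundance. Raised targets don't mark detectably lower abundance than unshifted ones, so they cannot supply a "rare" list.
2. Match present genes to TargetScan conserved predictions, which outperform miRanda and RNAhybrid in mouse brain, liver and skeletal muscle.
3. Group microRNAs by recognition seed, because relatives share targets. Require over 50 expressed targets per family.
4. Test for lowering against all expressed predicted targets, so that targets are compared with targets. Use one-sided Wilcoxon rank sum and Welch tests at p < 0.1.
5. Rank by targets below that background's median divided by targets above, passing a similar number of top families.
6. Keep families passing twice or more, so that no single score decides.

*A new student asks, "Can I count on this finding the right ones in bladder?"*

No. Even in those three tissues it misses at least a third of known microRNAs overall, and it flags some scarce ones. Use it to choose RT-PCR assays, and base your calls on those.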